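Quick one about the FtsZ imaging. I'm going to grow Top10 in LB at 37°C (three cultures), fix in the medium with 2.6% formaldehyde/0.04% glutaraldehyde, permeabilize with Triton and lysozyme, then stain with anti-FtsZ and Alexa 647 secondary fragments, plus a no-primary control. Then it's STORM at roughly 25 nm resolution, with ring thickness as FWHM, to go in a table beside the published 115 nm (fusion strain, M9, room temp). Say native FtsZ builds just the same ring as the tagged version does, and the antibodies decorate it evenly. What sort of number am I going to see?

The thing that stands out is LB at 37°C against M9 at room temperature, because your cells will be bigger and dividing much faster. That mainly changes ring diameter and the fraction of cells with a ring, though. Thickness along the cell's long axis reflects how tightly the filaments cluster at midcell, and it needn't scale with cell size. For growth conditions to matter, they would have to widen that band by tens of nanometres, and there's little reason to expect that, especially as we're taking the rings to be alike.

The imaging adds only a little. Blur combines roughly in quadrature, so 25 nm resolution takes a 115 nm band to about 118 nm, and the published figure already includes its own blur. The primary and secondary fragment put the dye roughly 10–15 nm from its target, which broadens the profile by perhaps another 5–10 nm.

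Expect roughly 115–130 nm, essentially matching the published value. Put it in the table with the spread across your three cultures, and list the growth conditions and label beside each entry.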